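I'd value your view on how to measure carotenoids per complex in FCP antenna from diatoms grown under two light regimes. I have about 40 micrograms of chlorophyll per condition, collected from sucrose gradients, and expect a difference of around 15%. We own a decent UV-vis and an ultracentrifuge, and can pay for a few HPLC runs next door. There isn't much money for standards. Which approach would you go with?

I'd use HPLC and compare each carotenoid's peak area with that of chlorophyll a. Response factors cancel between conditions, so you can resolve a 15% change without buying standards.

1. Use three independent cultures per condition if possible, making six runs. If your material is one pool per condition, repeat injections only test measurement precision.

2. Extract about 2 µg of chlorophyll per sample in cold 90% acetone under dim light, spin, and inject promptly. Wash out the sucrose first on a centrifugal concentrator.

3. Run everything in one session on your neighbours' C18 or C8 pigment method, detecting at 440 nm. Identify peaks by their spectra and elution order.

4. Report fucoxanthin, chlorophyll c and diadinoxanthin plus diatoxanthin separately. The last two interconvert within minutes, so their sum is more reliable.

Published extinction coefficients will give approximate molar ratios. Converting to pigments per complex means assuming a chlorophyll a count, and light can change which FCPs are present, so compare the same gradient band and check it on a gel. Avoid the free pigment zone above it. Loose carotenoid may also travel with the band, and HPLC counts it as bound. If you find a difference, run both leftovers through another gentle gradient and check by UV-vis whether it persists. Report both stages, since weakly bound pigment could be part of the light response.

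If HPLC runs are too few, fit acetone extract spectra from your UV-vis for the replicates and validate one per condition by HPLC. That estimates total carotenoid reasonably, but separates individual ones poorly.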